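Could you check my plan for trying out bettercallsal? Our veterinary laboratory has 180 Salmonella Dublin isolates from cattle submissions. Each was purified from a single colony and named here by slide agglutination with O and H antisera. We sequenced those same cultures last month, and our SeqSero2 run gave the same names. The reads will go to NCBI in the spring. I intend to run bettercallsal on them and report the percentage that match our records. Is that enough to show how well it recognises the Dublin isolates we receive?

The usual approach is to score the new tool against the names on file, and it goes wrong when those names are a public database's precomputed calls. Such calls may not reproduce even with the same program, so a related serovar can enter the test set and be counted against the tool. That situation calls for local retyping, followed by antigen-gene trees and genome clustering to settle conflicts.

Your names came from antisera applied to the cultures you sequenced, and your own SeqSero2 run agrees. No stored call selected or labelled any isolate, so go ahead as planned.

1. Fix the list of isolates and their recorded serovars before looking at the new output.
2. Apply your normal checks for read quality, coverage and contamination, and record any exclusions.
3. Run bettercallsal on every passing read set with the same settings. Note the software version and the date of its reference database.
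4. Classify each result as Dublin alone, another serovar, multiple serovars or no call.
5. Divide the number called Dublin alone by the number tested. Give a 95% Wilson confidence interval and list the other categories separately. If many isolates share a herd, also report the figure using one isolate per herd.
6. Follow up mismatches in the ordinary way. Check sample identity, restreak any culture that returns multiple serovars, and repeat agglutination where doubt remains. Keep the original score visible alongside any correction.

You do not need to build trees or cluster genomes to justify these labels. Describe the result as agreement with conventional serotyping among your laboratory's Dublin submissions. Because the panel contains only Dublin, it answers your question about recognition, but it cannot show how often other serovars would wrongly receive that name.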